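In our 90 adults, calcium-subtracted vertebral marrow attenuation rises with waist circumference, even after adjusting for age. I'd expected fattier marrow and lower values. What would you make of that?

I'd suspect a body size artefact first. Too high a subtraction slope leaves calcium behind, so marrow reads high. Calcium's dual-energy ratio can rise with size in sequential 80/140 kV scans yet fall with split-filter, so measure your scanner's trend. If you use Siemens LiverVNC, turn off its iodine beam-hardening correction, which can overcorrect calcium in large patients because iodine's ratio shifts more. Scan several hydroxyapatite concentrations and a blank with and without fat-equivalent rings, using your patient protocol. If subtracted values climb with size and concentration, fit low-energy against high-energy HU to calibrate the slope by diameter, and reprocess. Meanwhile, check discs or aortic blood, where a similar trend would suggest general size bias, though a flat one won't clear the calcium slope.

Next comes confounding, since men have larger waists and heavier people often have denser bone. Add sex, bone density and kV pair to the model.

If the trend survives, it could be real, as marrow fat tracks obesity only loosely. Dixon MRI in 15 to 20 people spanning your waist range would test that.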